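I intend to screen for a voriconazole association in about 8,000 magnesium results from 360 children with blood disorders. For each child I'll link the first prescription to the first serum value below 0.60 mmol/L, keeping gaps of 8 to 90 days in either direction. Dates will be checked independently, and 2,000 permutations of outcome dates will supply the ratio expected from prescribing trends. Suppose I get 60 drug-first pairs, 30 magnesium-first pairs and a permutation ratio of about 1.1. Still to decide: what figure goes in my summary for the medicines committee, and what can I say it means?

The 0.60 mmol/L cutoff decides both which children become cases and the date of their first event, so could it have produced the imbalance? A different threshold would certainly change some pairs. However, this one is fixed in advance and applies identically before and after prescription, so it does not in itself favour either order. It also lies clearly below the usual lower reference limit of about 0.70, by more than ordinary assay error, and marks a clinically meaningful low. It would be a problem if I tried several thresholds and reported the most striking. Here it simply defines the outcome, and I will state it with the result.

The crude sequence ratio is 60/30, or 2.0. Dividing by the permutation ratio of 1.1 gives an adjusted ratio of about 1.8, which is the figure for the summary.

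For a rough interval, the standard error of the log ratio is the square root of (1/60 + 1/30), or 0.22. Treating the permutation ratio as fixed, the 95% confidence interval is about 1.2 to 2.8. Its precision comes from the 90 informative children, however many blood results were screened.

The summary will read: "Among 90 children whose first voriconazole prescription and first serum magnesium below 0.60 mmol/L were 8 to 90 days apart, the prescription came first in 60 and the low result came first in 30. After allowing for prescribing trends, a first low result was about 1.8 times as likely to be recorded after starting voriconazole as before (approximate 95% confidence interval 1.2 to 2.8). This is a positive screening signal that merits clinical review. It describes the order of events and does not by itself establish causation or give a treated child's absolute risk."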